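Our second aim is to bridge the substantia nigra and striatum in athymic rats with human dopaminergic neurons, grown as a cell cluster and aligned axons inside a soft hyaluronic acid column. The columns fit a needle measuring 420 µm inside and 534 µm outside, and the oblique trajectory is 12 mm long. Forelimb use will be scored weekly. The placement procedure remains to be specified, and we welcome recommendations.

Rejection of human cells is the obvious objection, but athymic hosts largely answer it. I am more concerned about the 12 mm that a hollow instrument must travel with a delicate load. Anything with an open leading end can act as a corer, and the material it collects competes for space with whatever is already inside.

Even this narrow bore can admit brain, which would bunch the axons lengthwise within their column. Gentle release cannot undo that. Poor forelimb recovery might then be read as the failure of a bridge that never spanned the gap.

I recommend closing the tip until it reaches the target. Take about 20 mm of polyurethane tubing, 559 µm inside and 686 µm outside, and close one end with a bag sealer. Trim the seal to 0.5 mm and slit it three times, parallel to the tubing, to vent air and let it tear. Adjust it in a gel phantom until it holds on entry and yields to a light tug. Load the graft with its nigral end nearest the tip, fit the sterile sheath, open the dura and descend. With the needle clamped, draw the sheath up until the tip breaks through, then retract needle and sheath while a separate arm holds the plunger still.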